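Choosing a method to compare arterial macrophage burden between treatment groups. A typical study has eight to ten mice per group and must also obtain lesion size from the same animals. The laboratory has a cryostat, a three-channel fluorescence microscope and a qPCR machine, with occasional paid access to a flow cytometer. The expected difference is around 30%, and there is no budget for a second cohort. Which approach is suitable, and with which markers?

Use CD68 immunofluorescence on serial aortic root cryosections, with alpha-smooth muscle actin (ACTA2) and DAPI in the other channels. This gives macrophage burden and lesion size from the same tissue in every mouse.

1. Perfuse with PBS, embed the heart base in OCT and freeze. Cut 8 to 10 µm serial sections from the first appearance of the valve leaflets, keeping spares at minus 80 °C.
2. Measure lesion area with Oil Red O and haematoxylin at five or six levels, 80 to 100 µm apart.
3. Fix adjacent sections in cold acetone for 10 minutes, block, and incubate overnight at 4 °C with rat anti-CD68 (FA-11, starting near 1:200) and rabbit anti-ACTA2. Use secondaries cross-adsorbed against mouse IgG, and keep CD68 out of the autofluorescent green channel. Include spleen, isotype and no-primary controls.
4. Mix groups within staining batches and analyse at least three matched levels blind, with fixed exposures and thresholds.
5. Prespecify absolute CD68-positive area as the primary outcome, and also report it as a percentage of lesion area to separate smaller plaques from altered composition. Treat each mouse as one observation.

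Power is the main limitation. Eight to ten mice per group gives about 80% power for a 30% difference only if the between-animal standard deviation is around 20 to 23% of the control mean, and plaques often vary more. Check previous data, use ten where possible, match age and sex, and report confidence intervals.

Some smooth muscle cells acquire CD68, so report ACTA2 double-positive area separately, recognising that this misses cells that have lost ACTA2. Nuclear PU.1 on spare sections is a better confirmation than Mac-2 (galectin-3), which shares this problem. Mac-2 also labels only a subset of plaque macrophages, whose share can fall as lesions advance and rise with treatment, so using it in place of CD68 could hide a real reduction.

Flow cytometry is preferable when subsets matter, using viability dye, CD45, CD11b, CD64 and Ly6G on the remaining aorta, but digestion adds variability. Otherwise, freeze the arch for Cd68 and Adgre1 qPCR as inexpensive supporting evidence.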